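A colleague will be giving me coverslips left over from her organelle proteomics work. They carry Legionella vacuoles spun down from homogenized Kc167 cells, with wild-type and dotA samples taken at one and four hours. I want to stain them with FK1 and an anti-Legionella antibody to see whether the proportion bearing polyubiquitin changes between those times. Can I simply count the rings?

Yes, ordinary counting suits these samples. The worry with FK1 concerns whole cells, where a bright cytosol might keep a coated vacuole from standing out. That rests on a lone account involving Kc167 and U937 cells, and other groups get good staining in whole U937 cells, so it is something to check locally when working with intact cells. Your material comes from a homogenate. The vacuoles are already free of their surrounding cytosol, and another purification would only add handling.

Stain all the coverslips together, keeping one for secondary antibodies alone, and hold the microscope settings constant and below saturation. Find vacuoles in the bacterial channel before looking at FK1, so that you don't favour the bright ones. As in any run, confirm that wild-type samples show rings and dotA samples have next to none.

Then code the slides, score at least 100 vacuoles per condition in each replicate, and express the result as a percentage of recovered vacuoles. Use the coverslips as supplied and compare the two times.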